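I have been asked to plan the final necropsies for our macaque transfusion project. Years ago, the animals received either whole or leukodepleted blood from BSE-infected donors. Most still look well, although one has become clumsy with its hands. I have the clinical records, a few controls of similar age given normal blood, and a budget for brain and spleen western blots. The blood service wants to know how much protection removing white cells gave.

What would a negative blot tell me? Blood exposure can leave abnormal prion protein (PrP) only in the spinal cord, visible by immunohistochemistry alone. In mice it can also cause transmissible disease without detectable abnormal PrP. Plasma favours these forms, so I could mistake altered disease after leukodepletion for protection.

I therefore need neurological examinations and whole cords with dorsal roots from every animal, however healthy. I will fix cervical, thoracic and lumbar levels, freeze pieces between them, and immunostain cord, brain and spleen whatever the blots show. Someone blinded must score vacuolation against the controls.

Specific PrP anywhere will mean infected. Unexplained signs or excess lesions alone will mean suspected, so my clumsy animal cannot be cleared by negative assays, even RT-QuIC. I must exclude other causes and consider bioassay.

I will calculate 1 − (leukodepleted attack rate / whole-blood attack rate) for blot positives, all infected, and infected plus suspected, with confidence intervals. Macaque evidence is sparse, but seeing whether protection falls across those definitions will show me whether this matters here.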